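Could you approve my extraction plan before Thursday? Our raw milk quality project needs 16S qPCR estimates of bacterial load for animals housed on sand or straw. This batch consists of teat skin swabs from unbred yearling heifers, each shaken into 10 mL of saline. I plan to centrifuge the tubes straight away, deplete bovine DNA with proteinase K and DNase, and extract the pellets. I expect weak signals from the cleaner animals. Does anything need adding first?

A hasty verdict would treat these as milk samples and wrongly predict a severalfold loss of signal. That penalty arises when raw milk is spun without EDTA, packing casein into a clot ahead of host depletion. Your tubes hold skin swab washings from animals that aren't lactating, so that casein is absent.

Go ahead and pellet them directly, then deplete and extract as you proposed. Carry an unused swab in saline through every step, handle both bedding groups identically, and read their Ct values against that blank.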